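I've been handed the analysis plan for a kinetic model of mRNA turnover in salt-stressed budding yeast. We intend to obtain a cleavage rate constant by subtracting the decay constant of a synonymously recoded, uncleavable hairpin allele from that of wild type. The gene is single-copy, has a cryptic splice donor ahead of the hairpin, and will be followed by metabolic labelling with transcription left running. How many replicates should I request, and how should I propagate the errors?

People often distrust decay rates because shutting off transcription disturbs the cell, but our labelling requires no shutoff.

What bothers me is the assumption that all other rates cancel between two different sequences. Changing bases to hide a molecule from one enzyme can reveal it to another. Any loss peculiar to the reference then gets subtracted from the quantity of interest, and replication merely narrows the interval around a biased value.

Our reference is the recoded allele, and its new bases could complete a splice acceptor for that cryptic donor. The extra splicing would remove full-length RNA, probably into decay. My difference would be cleavage minus this added loss, so the model would give the nuclease too little weight. I can foresee that direction, but neither the size nor whether our particular codons will do it.

The replicate count must wait until I know that the synonymous edit hasn't introduced a 3′ splice site. I'll inspect the recoding and its flanks for fresh CAG or TAG motifs, especially beyond a branch point and pyrimidine tract, and request other codons if necessary. I'll ask for RT-PCR from before the donor to past the edit and native acceptors, with odd products sequenced.

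The pilot should include an in-frame deletion of a few hairpin-tip codons that leaves the protein functional. If full-length RNA fares worse in the recoded strain, we'll disable the donor in both alleles and in wild type, which should erase the gap if splicing causes it. I'll use a reference with no added junctions, sum the variances of the two independently fitted constants, and set the replicate number from that pilot's scatter.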